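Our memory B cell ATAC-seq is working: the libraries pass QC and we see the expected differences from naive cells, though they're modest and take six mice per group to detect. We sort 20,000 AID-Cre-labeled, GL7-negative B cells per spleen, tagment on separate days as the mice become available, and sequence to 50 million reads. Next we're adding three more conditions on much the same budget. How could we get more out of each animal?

I would first check your gate, because naive cells may be diluting your differences. Developing B cells can express enough AID to trigger a constitutive Cre, then stay labeled as naive cells. This varies between labs and reporters, so compare labeling in your T2 transitional and mature GL7-negative cells. Similar percentages suggest that much of your sort is naive, even with transitional cells excluded.

In that case, sort labeled CD38-positive, GL7-negative cells that are also switched, collecting IgM cells with CD80 or PD-L2 separately and excluding marginal zone cells. You lose marker-negative memory, but shifting subset proportions will blur differences less. Omni-ATAC usually works with 5,000 to 10,000 cells and cuts mitochondrial reads.

Then remove the variation between tagmentation days. Cryopreserve sorted cells in serum with 10% DMSO, then process them in a few batches, each containing every condition and using one Tn5 lot. Compare fresh and frozen halves from two spleens first, since recovery can suffer at low input. If it does, freeze enriched splenocytes and sort after thawing, or harvest fresh in balanced blocks.

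Next, downsample your existing data to 15, 25 and 35 million reads and rerun the differential analysis. Libraries from 20,000 cells often give diminishing returns before 50 million. If your effects hold at 25 million, you can sequence twice as many libraries for the same money. Keep six mice per group until the effect size and variance justify fewer, share concurrent controls across conditions, and include batch in the model.

Finally, bank naive cells and spare memory cells from each spleen, including some in RNA lysis buffer, so that follow-up questions won't need new mice.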